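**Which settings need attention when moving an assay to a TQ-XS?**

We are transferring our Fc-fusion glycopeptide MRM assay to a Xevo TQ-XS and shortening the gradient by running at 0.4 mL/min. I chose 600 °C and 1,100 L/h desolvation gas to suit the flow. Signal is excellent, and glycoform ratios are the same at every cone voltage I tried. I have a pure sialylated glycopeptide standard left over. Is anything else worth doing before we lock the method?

**Best answer:** Use that standard to find out whether your source is removing sialic acid. Monitor both the intact molecule and its counterpart missing one sialic acid, integrate both at the standard's retention time, and calculate F = loss area/(loss area + intact area).

Your cone test cannot settle this. In StepWave instruments, breakage can be controlled by the spraying and drying conditions, so it persists unchanged as you turn the cone down. Matching heat and gas to the LC flow may have cost you sialylated signal while inflating the smaller forms.

Set up a factorial in desolvation temperature, desolvation gas and capillary voltage, with replicated midpoints. Expect the first two to matter most, and extend their ranges down to about 350 °C and 400 L/h, with capillary levels around 3 kV. Fit both F and intact area, then pick conditions with minimal F and enough sensitivity. Your faster flow may require extra gas, so remeasure F after each increase.

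The evidence for this behavior comes from the TQ-S alone. Screen cone and offset against F on your XS before tuning them purely for signal.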